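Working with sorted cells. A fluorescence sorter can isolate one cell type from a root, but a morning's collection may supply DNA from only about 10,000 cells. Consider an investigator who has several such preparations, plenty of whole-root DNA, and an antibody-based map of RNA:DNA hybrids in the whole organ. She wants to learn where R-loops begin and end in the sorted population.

The choice of enzyme matters most, because it must cut at the edge of the R-loop and leave a hybrid for the antibody to capture. Mung bean nuclease does both, removing the displaced strand and cleaving the junction with duplex DNA. Restriction enzymes leave edges at their own recognition sites. S1 nuclease looks attractive because it cuts opposite nicks, but it can misplace boundaries and degrade the strand-specific map. A brief incubation is no assured remedy.

Proceed as follows.

1. Start from the standard digest of 5 U of mung bean nuclease in 100 µl at 37 °C, a dose for TaKaRa enzyme and Arabidopsis DNA. Titrate around it on whole-root DNA diluted to match the samples, seeking sharper edges without loss of known peaks.
2. Digest scarce samples, including the titration, for two hours. Ample samples are digested overnight.
3. Purify with phenol-chloroform and sonicate to roughly 250 bp.
4. Attach the first adapter before capture.
5. Immunoprecipitate with S9.6, perform the extension on the beads, and complete the single-stranded DNA library.
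6. Sequence, and locate positions where read starts accumulate above the random ends left by sonication.

Three controls support the result. An aliquot pretreated with RNase H should lose its signal. A parallel restriction library should agree in locus and strand but generally have wider peaks. Finally, digest 10 ng of a synthetic half R-loop with 20 U for ten minutes at 37 °C, then capture and sequence it. Reads should begin at its known junction.

Expect signal at nearly all reference peaks with DNA from 10,000 cells, about 70% with 1,000, and about 40% with 100. A missing peak in a tiny sample therefore says little. Evidence for near-single-nucleotide accuracy is limited to one synthetic substrate, and every genomic edge is a population average.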